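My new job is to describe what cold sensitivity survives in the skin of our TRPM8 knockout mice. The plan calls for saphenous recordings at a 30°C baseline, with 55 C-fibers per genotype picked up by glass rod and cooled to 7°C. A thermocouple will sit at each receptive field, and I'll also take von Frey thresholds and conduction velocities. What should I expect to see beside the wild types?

The obvious fear is that poor cooling will pass for poor sensitivity, but the thermocouple will tell me what each field receives. I am more bothered by building a complete inventory from 55 examples. Anything scarce can drop out of a collection that size, and if the scarce things are also the most active, the description changes a great deal. A class at 2% would escape me about one time in three.

So I expect the knockout's responders to be mostly sluggish, starting somewhere in the mid-twenties, and I'd be tempted to write that nothing stronger survives. Yet these mice can retain brisk, rapidly adapting fibers that start near 32°C. Rarity is probably why a rod misses them, though my baseline could hide them too. Their mechanical thresholds and conduction velocities are ordinary, so normal values there won't show that I've sampled everything.

I'll add an independent ice search in both genotypes, and run both searches from 34°C with faster flow so that holding temperature can't explain a difference. I'll split filaments down to one to five mechanical fields with C-fiber activity, then move a 1 cm³ cube slowly over the corium without touching it. Each spot that fires promptly gets ringed, confirmed as one unit, rewarmed, cooled over 60 seconds and tested mechanically. I'll budget for at least 100 knockout filaments and log every one. Only the rod-found units will go into my percentage of responders.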